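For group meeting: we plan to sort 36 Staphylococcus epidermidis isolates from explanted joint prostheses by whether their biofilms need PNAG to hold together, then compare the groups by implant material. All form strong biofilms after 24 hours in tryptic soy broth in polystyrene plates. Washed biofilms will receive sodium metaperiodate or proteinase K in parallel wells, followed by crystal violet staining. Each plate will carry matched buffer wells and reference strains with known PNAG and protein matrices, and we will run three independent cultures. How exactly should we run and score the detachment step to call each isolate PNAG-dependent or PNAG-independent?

The classification requires a reagent that releases a biofilm when PNAG is what holds it together. Strong growth, matched buffers and independent cultures deal adequately with weak signal and washing losses, leaving the chemistry as the main concern.

Periodate can oxidise the adjacent hydroxyls in PNAG, but this opens sugar rings without directly cutting the chain. The resulting aldehydes can react with amino groups on nearby proteins and deacetylated sugars, so a dense matrix may stay attached or even become crosslinked. Reports of such resistance vary between laboratories, and some find none. Periodate also attacks other carbohydrates. Either outcome is thus ambiguous, and a responsive reference strain cannot guarantee the behaviour of clinical matrices. Proteinase K cannot settle the matter, because a biofilm may need both protein and PNAG. Misclassification is a substantial enough risk to replace periodate with dispersin B, which hydrolyses the PNAG backbone.

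A reasonable procedure is to treat gently washed 24 hour biofilms in triplicate with about 40 µg/mL dispersin B in phosphate-buffered saline for two hours at 37 °C. Parallel wells receive 100 µg/mL proteinase K or the respective buffers. All are washed identically, stained with 0.1% crystal violet, eluted in 30% acetic acid and read near 590 nm, diluting into the linear range. Detachment is one minus the ratio of blank-corrected treated to buffer absorbance. A plate counts only if dispersin B removes the PNAG reference and spares the protein reference.

As working thresholds fixed beforehand, at least 50% removal by dispersin B in all three cultures means PNAG-dependent, consistently under 25% means PNAG-independent, and anything else is indeterminate. The call should rest on dispersin B alone, with proteinase sensitivity recorded as a separate trait.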